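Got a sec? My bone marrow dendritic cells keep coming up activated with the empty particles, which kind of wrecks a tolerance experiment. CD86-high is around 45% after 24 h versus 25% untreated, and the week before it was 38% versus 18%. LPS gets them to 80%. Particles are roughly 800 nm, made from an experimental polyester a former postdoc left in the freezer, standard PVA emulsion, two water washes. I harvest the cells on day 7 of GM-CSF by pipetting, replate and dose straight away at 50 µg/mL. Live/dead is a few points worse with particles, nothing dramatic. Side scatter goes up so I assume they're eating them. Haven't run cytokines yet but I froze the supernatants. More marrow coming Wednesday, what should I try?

My first bet is endotoxin, given an old polymer and a standard bench prep. Next is the material itself, through degradation products, residual catalyst or uptake. Replating probably raises your baseline, but doesn't explain the consistent 20 point increase.

Before Wednesday, run an LAL assay on the particles, PVA and water, with a spike recovery control because particles interfere. Aim below about 0.05 EU/mL in the well. Make a fresh batch alongside medical grade PLGA, using endotoxin-free water, fresh PVA, glassware baked at 250 °C for an hour, thorough solvent evaporation and four washes. Test your frozen supernatants for TNF and IL-6 too, since a strong rise favors microbial contamination.

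With the new cells, replate on day 6 and rest them overnight. Compare old, fresh and PLGA particles at 5, 15 and 50 µg/mL, plus untreated, LPS and supernatant from the spun stock. Gate on live CD11c cells and include a particle-treated CD86 FMO, as uptake can shift background fluorescence.

If only the old batch activates, it was the prep. Active supernatant means something soluble is carrying over. If fresh particles activate but PLGA doesn't, reprecipitate the polymer or simply switch to PLGA. Look up its monomers too, since α-ketoglutarate polyesters made with 1,10-decanediol can amplify macrophage responses to LPS. That may not hold for dendritic cells, but if it's your polymer, compare the gentler 1,8-octanediol version. If both fresh and PLGA particles activate despite testing clean, lower the dose and try your tolerogenic cargo anyway, because modest CD86 induction doesn't rule out tolerance in a T cell assay.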